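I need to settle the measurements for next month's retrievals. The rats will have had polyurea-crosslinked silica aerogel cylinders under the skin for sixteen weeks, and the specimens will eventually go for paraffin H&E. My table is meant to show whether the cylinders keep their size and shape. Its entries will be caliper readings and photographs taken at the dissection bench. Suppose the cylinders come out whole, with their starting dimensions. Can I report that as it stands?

These numbers will come straight from the object. I expose the cylinder, look at it, photograph it and close the calipers on it. Each entry therefore describes the implant as it comes out of the rat, before any processing.

The trouble I know of with this aerogel comes later, once a paraffin section is on glass. The material adheres poorly to silane, Superfrost and poly-L-lysine slides and readily lifts off early in H&E staining. If I were judging its presence from stained sections, I would need egg albumin-coated glass, and I could not treat an empty space as evidence of degradation.

Does any of that reach my table? It does not, because every reading is taken at the dissection bench, where no slide is involved. Whatever later happens to a section cannot alter a measurement I have already written down. The ordinary procedure is right.

1. I will record each cylinder's length and diameter before implantation, so that it has its own baseline.
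2. At retrieval, I will photograph it in place beside a ruler, so that its condition is documented before I handle it.
3. I will zero the calipers and measure the same dimensions with light pressure, taking care not to count adherent tissue as implant.
4. I will note cracks, chips, fragments and discoloration, and separately list any damage from my instruments.
5. I will subtract the starting value from the retrieval value for each dimension and compare the change with the repeatability of my readings.

If the cylinders are whole and the differences fall within measurement error, I can say that they were grossly intact, with no measurable change in size at sixteen weeks. That answers the question the table asks. I will take the measurements as planned and report them directly.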